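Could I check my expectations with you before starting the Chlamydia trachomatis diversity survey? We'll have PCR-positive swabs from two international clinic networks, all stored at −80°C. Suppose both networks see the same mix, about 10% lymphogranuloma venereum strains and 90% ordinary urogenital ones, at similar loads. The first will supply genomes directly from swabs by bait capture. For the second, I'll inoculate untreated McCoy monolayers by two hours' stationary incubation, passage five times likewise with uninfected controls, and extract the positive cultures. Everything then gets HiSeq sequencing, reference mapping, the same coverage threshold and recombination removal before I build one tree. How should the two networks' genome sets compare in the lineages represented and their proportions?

I start with what earns a sample a place on the tree. In the first network, it needs enough chlamydial DNA for capture. In the second, it needs viable organisms that infect McCoy cells and keep multiplying through five passages. Baits should treat the lineages much alike, because their genomes differ by only about 1%, and the loads are similar.

Would culture treat them alike? Lymphogranuloma venereum (LGV) strains infect untreated monolayers efficiently without help and spread readily. Ordinary urogenital strains attach and enter poorly under stationary conditions, which is why isolation normally uses centrifugation, often with DEAE-dextran, followed by cycloheximide. This protocol has none of those, and repeats the handicap at every passage. Freezing costs both groups some viability, but it is this growth difference that sorts them.

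How large must it be? As a rough illustration, if 80% of LGV swabs and 9% of the others yield cultures, the recovered set is already half LGV. If only 1% of the others survive, it is about 90% LGV. Recovery that poor is plausible here. Uninfected controls would stay clean, and coverage filtering and recombination removal cannot restore missing isolates. With no real difference between the clinics, I would still see a convincing geographical pattern.

So I expect the first network to give roughly 10% LGV and 90% urogenital genomes, while the second gives far fewer genomes, heavily enriched for LGV and probably dominated by it, with many urogenital lineages missing. I would use bait capture directly on swabs from both networks. If isolates are needed, I would centrifuge the inoculum onto the cells, add cycloheximide and minimise passages, then genotype the original swabs by ompA or an LGV-specific PCR to measure what culture lost.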